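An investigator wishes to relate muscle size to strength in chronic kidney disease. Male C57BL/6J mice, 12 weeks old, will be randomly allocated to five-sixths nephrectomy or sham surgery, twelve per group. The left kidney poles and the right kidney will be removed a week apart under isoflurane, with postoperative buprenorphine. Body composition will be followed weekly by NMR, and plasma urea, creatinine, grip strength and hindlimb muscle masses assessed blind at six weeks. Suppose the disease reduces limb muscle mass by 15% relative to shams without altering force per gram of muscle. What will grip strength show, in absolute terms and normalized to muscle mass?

By testing, each mouse has had weeks to recover from surgery, and the isoflurane and buprenorphine are long gone. The kidney deficit persists, so the animal is still in the state of interest. Uraemic malaise could make it release the bar early, but gripping is a brief, largely reflexive effort. The moderate disease typical of this strain is unlikely to impair that effort enough to rival a 15% loss of muscle.

Age could also matter, because younger mice might show stunted growth while adults lose existing tissue. Here both groups are the same age, and the mass deficit and unchanged force per gram are already specified. At 12 weeks limb length is nearly final, so less mass means a roughly proportional reduction in force-producing cross-section. Age might affect how the deficit arises, but it does not alter this prediction.

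Absolute grip strength should be about 15% lower than in shams, while grip normalized to muscle mass should be essentially unchanged, since 0.85 divided by 0.85 is one. Provided forelimb and hindlimb muscles shrink similarly, as supposed, hindlimb mass is a suitable denominator. The result indicates weakness from smaller muscles with preserved force per gram.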